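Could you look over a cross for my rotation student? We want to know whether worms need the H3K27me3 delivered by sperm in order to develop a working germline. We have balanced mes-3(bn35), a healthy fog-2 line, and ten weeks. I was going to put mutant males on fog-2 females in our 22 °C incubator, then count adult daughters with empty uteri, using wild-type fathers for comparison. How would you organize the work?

Change the mothers first, by obtaining mes-3(bn35)/hT2-GFP; fem-2(b245ts). Unmarked sperm reportedly cause sterility only when the mother is both mes-3 heterozygous and fem-2 homozygous, so your fog-2 females could give a false negative.

1. Keep the stock at 15 °C. Put L4 hermaphrodites at 24 °C a generation early, pick their green daughters, and confirm that they have no progeny unmated.
2. From the 15 °C stock, take non-green males for unmarked sperm and their green brothers as controls.
3. Mate and rear the broods at 15 °C. Warmth cannot be assumed to strengthen the effect.
4. Score adult hermaphrodites in three or more independent experiments, comparing fathers within each offspring genotype.

Expect unmarked sperm to leave roughly nine tenths of homozygotes and three quarters of heterozygotes sterile, with few sterile controls. Fertile heterozygotes from another design should therefore make you question the mothers and temperatures before crediting zygotic MES-3.

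Evidence for the background requirement is thin. Once the cross works, your student can test fog-2 and rearing temperature separately, keeping the mothers' temperature history fixed. Report those conditions, since the result will not establish a need in wild-type worms.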